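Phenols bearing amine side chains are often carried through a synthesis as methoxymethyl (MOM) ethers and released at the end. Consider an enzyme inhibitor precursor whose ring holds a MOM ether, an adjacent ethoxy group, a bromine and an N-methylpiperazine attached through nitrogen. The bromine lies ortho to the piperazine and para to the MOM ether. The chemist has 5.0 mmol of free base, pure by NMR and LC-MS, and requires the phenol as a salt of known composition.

The acid should match the ring halogen. Methanolic HCl, the customary reagent, can contaminate a product of this kind with both the debrominated arene and the aryl chloride, and the latter may resist separation. The proposed cause is reversible bromination, beginning with protonation of the carbon bearing bromine:

ArBr + HX ⇌ ArH + BrX

Chloride produces a chlorinating mixture. Bromide produces Br₂, which can regenerate the desired compound. Changing the counterion therefore takes priority over shortening or cooling the reaction.

Begin by locating the bromine relative to the donors in the deprotected product. A position para to hydroxyl and ortho to an amino group, as here, is vulnerable. Success with HCl on a regioisomer gives no assurance. Exclude hydrochloride salts and other chloride sources, and omit electron-rich scavengers, which could make bromine loss permanent.

1. Dissolve the substrate in dry methanol at about 0.1 M (50 mL) and cool to −60 °C.
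2. Add about 4 equivalents of acetyl bromide dropwise (0.30 mL per mmol, or 1.5 mL). HBr forms exothermically.
3. Stir for 30 minutes in the cold bath and about 12 hours at room temperature, and verify conversion.
4. Remove the volatiles under vacuum to isolate the hydrobromide without aqueous workup.
5. Examine the crude salt by LC-MS. The debrominated arene falls 78 mass units below the product's ⁷⁹Br ion and lacks a halogen pattern. The chloride falls 44 units below it and shows a 3:1 isotope pair in place of 1:1. Proton NMR alone is insufficient, because both halides share an aromatic splitting pattern.
6. Determine the HBr content by elemental or halide analysis before calculating yields or concentrations. The aniline nitrogen may be protonated as well as the aliphatic amine.

The procedure has very limited precedent, and its mechanism has not been proven. A new substrate or protecting group should first be taken through these steps on a small scale.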